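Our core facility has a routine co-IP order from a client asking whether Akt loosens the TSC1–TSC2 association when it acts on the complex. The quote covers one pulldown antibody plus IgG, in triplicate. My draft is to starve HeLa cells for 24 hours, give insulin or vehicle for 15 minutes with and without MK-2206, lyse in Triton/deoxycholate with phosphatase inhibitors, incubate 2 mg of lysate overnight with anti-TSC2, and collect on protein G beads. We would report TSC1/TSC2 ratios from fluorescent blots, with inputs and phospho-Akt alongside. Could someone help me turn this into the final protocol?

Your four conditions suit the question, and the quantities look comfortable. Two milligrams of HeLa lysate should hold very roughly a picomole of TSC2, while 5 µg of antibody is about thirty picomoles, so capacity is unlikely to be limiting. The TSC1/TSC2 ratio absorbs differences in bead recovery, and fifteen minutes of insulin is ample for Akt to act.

What share of the complexes on those beads will Akt actually be acting on at lysis? Anti-TSC2 collects the whole population, whereas a kinase usually holds only a small part of its substrate at once. If, for illustration, one complex in a hundred is bound and half of those lose TSC1, the overall ratio falls by half a percent. No blot would resolve that, so a flat result could hide substantial loosening.

I would spend the one antibody on total Akt, which captures the kinase in every condition. Keep your treatments, buffer, IgG, inputs and triplicates, and blot the eluates for Akt, TSC2 and TSC1. The interaction may be scarce or brief, so first confirm that 2 mg gives both subunits above IgG, scaling up if needed. Report TSC1/TSC2 alongside TSC2/Akt. If insulin lowers the first while the second holds, and MK-2206 prevents this, the result supports loosening in the Akt-bound pool. If both subunits fall together, Akt is simply holding less complex.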